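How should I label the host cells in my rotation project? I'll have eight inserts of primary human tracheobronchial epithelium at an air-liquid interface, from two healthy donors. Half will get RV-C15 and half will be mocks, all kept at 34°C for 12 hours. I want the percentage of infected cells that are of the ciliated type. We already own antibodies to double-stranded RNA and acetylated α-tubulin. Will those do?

Add anti-FOXJ1 and take lineage from that, noting cilia separately. In such cultures, rhinovirus C replicates mainly in FOXJ1-positive cells, and only some have tubulin tufts, so your current panel would undercount the lineage. This is based on pictures, not tallies, and labs disagree, so stain your mocks alongside and score each infected cell for both markers. Lots of tufted, FOXJ1-negative cells would call for another lineage marker. Expect mostly FOXJ1-positive cells, some bare, and then report FOXJ1-positive infected cells as a percentage of all infected cells.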